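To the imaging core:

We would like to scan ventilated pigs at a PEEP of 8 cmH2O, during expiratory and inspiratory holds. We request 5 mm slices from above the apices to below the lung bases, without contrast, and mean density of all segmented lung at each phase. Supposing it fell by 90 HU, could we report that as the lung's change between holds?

Thank you for the request. Comparing a moving organ at two moments raises the question of whether both measurements include the same material. If some leaves and some enters, their difference contaminates the result.

This can affect a single plane above a pig's diaphragm. Density there can rise towards the hila by about 3 HU/mm, so inspiration delivers denser tissue and the fall is understated. Findings vary among labs, and single-plane users should check the gradient themselves.

Your scans, however, enclose the entire lung at both phases. Tissue leaving one slice simply enters another and is still counted, so there is no exchange to correct for. We will segment each scan and average over all lung voxels as usual. You could report the 90 HU as the fall in whole-lung mean density between the two holds.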